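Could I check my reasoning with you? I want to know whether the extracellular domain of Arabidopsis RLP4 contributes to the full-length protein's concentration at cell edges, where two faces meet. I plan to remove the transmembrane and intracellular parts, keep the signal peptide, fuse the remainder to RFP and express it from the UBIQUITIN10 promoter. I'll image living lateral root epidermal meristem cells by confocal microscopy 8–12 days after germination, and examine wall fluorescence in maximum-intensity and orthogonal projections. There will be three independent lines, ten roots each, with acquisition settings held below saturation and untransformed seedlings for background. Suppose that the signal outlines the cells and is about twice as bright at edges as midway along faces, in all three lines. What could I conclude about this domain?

The confocal reports how much RFP lies within each small sampled volume, so it responds to the amount of accessible wall as well as to binding. Your construct should be secreted into the apoplast. Midway along a face, you sample one thin sheet of wall, whereas at an edge several walls converge, often around a thickened junction or small intercellular space. These walls are thinner than the optical resolution, so more wall simply looks brighter. Three or four converging sheets could give roughly one and a half to two times the face signal, before any thickening, which is about your whole effect.

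Projection can add to this. Axial blur makes walls running along the optical axis look brighter than those lying flat, and maximum-intensity projections favour those bright junctions. Orthogonal views help locate the signal but retain the same blur.

An RFP with no edge affinity at all could therefore outline the cells and brighten their edges in all three lines. Untransformed seedlings would not reveal this, because they only measure autofluorescence.

You could conclude that the fusion appears to be secreted, ideally confirmed by plasmolysis, but not that the domain favours edges. Compare it with signal peptide–RFP alone from the same promoter, measuring edge-to-face ratios in matched optical sections, or better, against a co-expressed, acid-tolerant secreted fluorophore. Enrichment beyond that control would show that the domain can concentrate there by itself. To test whether it contributes in full-length RLP4, compare the intact protein with a membrane-anchored version lacking the extracellular domain.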